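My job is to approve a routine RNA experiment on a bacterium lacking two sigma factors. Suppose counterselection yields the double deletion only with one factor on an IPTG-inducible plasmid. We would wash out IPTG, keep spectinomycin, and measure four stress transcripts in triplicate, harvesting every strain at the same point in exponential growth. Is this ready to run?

I would ordinarily worry about growth phase, but the harvests are matched. What I can't justify is carrying a building aid into the experiment without asking whether it's still needed. Recovery depends on how the procedure goes as well as on survival, so a missing mutant may be perfectly viable. Any retained copy may also leak.

I don't know why counterselection would fail here. I do know that residual sigma factor could hold those transcripts near single-mutant levels, and I'd wrongly call them independent of it.

So I'll try curing first. After freezing a stock, I'll dilute independent rich-medium cultures 1:1,000 daily without spectinomycin or IPTG, keep the earliest sensitive colonies, and verify them by PCR. I'll sequence parent, intermediate and cured clones, then test any stray mutation by restoring its gene and by disrupting it in the parent. Depletion stays in reserve in case no healthy, unsuppressed null emerges. Otherwise, I'll collect RNA and growth curves from the null and plasmid-free controls without either additive.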